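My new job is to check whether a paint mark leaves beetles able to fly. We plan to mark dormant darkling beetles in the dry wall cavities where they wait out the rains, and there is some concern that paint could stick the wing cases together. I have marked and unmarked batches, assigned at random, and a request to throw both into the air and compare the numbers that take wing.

Both batches might just fall. Dormant beetles that can fly may give no response to a throw, and two zeros would tell me nothing about the paint. They might even persuade us that there was no flight left to protect.

Their preference for dryness gives me something to work with. I will half cover an earthen tile with water in a plastic tray, leaving a wet top isolated from the walls. The wetness supplies the urge to leave, and the moat discourages walking.

As this has only qualitative backing from one species, I will first confirm that unmarked dormant adults take off, and set my time limit well past the slowest. If they stay put, I need an active control and perhaps another escape stimulus.

Then I will test about 20 per batch, singly, alternating batches at a constant water level and time of day. I will compare the fractions flying and log water entries separately. That could expose a large effect on takeoff, though it cannot clear the paint of affecting endurance.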